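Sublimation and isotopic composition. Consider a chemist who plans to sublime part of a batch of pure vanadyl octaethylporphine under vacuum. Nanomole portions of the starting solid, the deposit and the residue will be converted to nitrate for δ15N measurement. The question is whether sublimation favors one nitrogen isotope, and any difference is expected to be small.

Digest the pigment directly in 0.05 M K2S2O8 and 0.5 M NaOH. This mixture recovers almost all of the pure compound's nitrogen as nitrate without the traditional UV pretreatment. Follow the concentrations, since a less alkaline recipe is reported to give poor yields without UV, although the base itself may not be the reason. Irradiation would take six hours and introduce solvent nitrogen, enlarging the correction applied to a small signal.

Dry small, equal portions under high-purity N2. Prepare the reagent from 1.35 g recrystallized persulfate and 2.0 g NaOH per 100 mL. A reasonable initial autoclave setting is 120°C for 55 min. Process blanks identically, correct both amount and δ15N, and check recovery against four moles of nitrogen per mole of pigment.

Natural extracts, different pigments and heavy loads should still receive 6 h of UV in dichloromethane until treated and untreated splits prove equivalent in corrected yield and δ15N. Here the fractions are small portions of the pure compound, so all three are digested together without irradiation.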